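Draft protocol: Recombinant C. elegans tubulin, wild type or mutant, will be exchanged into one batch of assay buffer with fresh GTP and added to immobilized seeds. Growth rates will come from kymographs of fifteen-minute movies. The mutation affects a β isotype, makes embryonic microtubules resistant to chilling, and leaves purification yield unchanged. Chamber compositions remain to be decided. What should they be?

Comments: Buffer mismatch is a familiar concern, but the common exchange removes it. Less obvious is that the samples may differ in how easily they self-assemble. A dose that gives orderly extension of one material can drive a more cohesive one to assemble in bulk. Chill resistance raises that possibility here, so identical loadings could make an active mutant appear dead. This is an extrapolation to worm tubulin, and yeast concentrations should not be copied.

1. Find the range in which wild type elongates seeds.
2. Titrate pure mutant from there to at least fivefold lower, since it may be measurable only where wild type is not.
3. Measure several rates within each range, and compare slopes against concentration if the ranges do not meet.
4. If the mutant fails throughout, try a 1:1 blend, for which the evidence is one yeast mutant. Pair it with pure wild type at matched totals.
5. Keep each blend's wild-type half below its growth threshold, and test the highest such half alone.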